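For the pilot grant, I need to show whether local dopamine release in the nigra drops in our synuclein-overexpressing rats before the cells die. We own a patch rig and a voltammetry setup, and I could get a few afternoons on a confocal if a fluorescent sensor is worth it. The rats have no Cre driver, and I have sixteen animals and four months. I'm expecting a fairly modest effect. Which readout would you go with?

I'd use the patch rig and measure evoked D2 IPSCs in nigral dopamine neurons. They report local release, need no Cre driver or extra virus, and fit your timeline. Nigral voltammetry gives small signals that are contaminated by serotonin in rats, making it a poor choice for a modest effect.

Use two rats to settle the method, then seven per group at one time point before cell loss, often three to four weeks in AAV models. In horizontal slices at about 34 °C, hold at around −60 mV and give five pulses at 40 Hz once a minute, with glutamate, GABA-A, GABA-B and nicotinic receptors blocked. Fix the electrode distance and collect input-output curves from four or five cells per rat, blind to group. Confirm a subset with sulpiride.

A smaller IPSC could also mean weaker receptor signalling, so measure each cell's response to applied dopamine, ideally at submaximal and maximal doses. Reduced IPSCs with preserved dopamine responses make a good case for reduced release. Fix some midbrain for TH, a general neuronal marker and synuclein, to check that cells and dendrites are still there.

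Analyse by animal. Seven per group gives 80% power only for a difference of about 1.6 standard deviations, so pitch the result as feasibility and an effect estimate. I'd also run voltammetry on striatal slices from the same brains, since terminal deficits may appear earlier and it costs no extra rats.

Stimulated norepinephrine axons can add to the D2 current and slightly dilute a deficit. Their share is normally small in mice but uncertain in rats, so check it in your first two animals by suppressing them with the α2 agonist UK14,304 (1 µM), then reversing with 1 µM idazoxan. If it's substantial, compare both groups in UK14,304.

Nigral IPSCs can be small in rats, so test those first two animals immediately. If you can't get reliable responses of roughly 15 to 20 pA, switch to dLight or GRAB-DA under a synapsin promoter. That needs no Cre and bypasses the cell's own receptors, but adds surgery and three to four weeks of expression, with little confocal time for troubleshooting.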